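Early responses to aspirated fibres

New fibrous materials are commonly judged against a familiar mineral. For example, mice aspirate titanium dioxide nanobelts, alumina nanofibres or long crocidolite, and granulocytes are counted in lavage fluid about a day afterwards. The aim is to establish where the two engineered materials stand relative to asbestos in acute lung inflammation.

Counts alone can put these fibres in the wrong order. Long mineral fibres may congest the lung so that inflammatory cells stay behind during washing. Always examine unlavaged lungs from identically dosed mice at the same interval, scoring lesions blind across all lobes, and base the ranking on both measurements. A fibre that severely damages tissue must not be ranked milder for its lower count; report its place as tied or unresolved. How often this happens is unknown, so check that the long asbestos registers in both fluid and tissue.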